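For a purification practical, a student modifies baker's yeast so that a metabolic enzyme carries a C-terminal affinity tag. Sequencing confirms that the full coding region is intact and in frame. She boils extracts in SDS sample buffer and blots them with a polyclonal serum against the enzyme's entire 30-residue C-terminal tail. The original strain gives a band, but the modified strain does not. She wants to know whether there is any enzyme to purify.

**What would most people try first, and will it help?**

They would load more extract, which cannot help if tagging has abolished recognition.

**Could a polyclonal really miss an intact, denatured tail?**

Yes. Its dominant antibodies may need the free carboxyl end that fusion removes. Evidence is scant, so each serum needs testing.

**What would answer her question?**

She should reprobe both strains for the tag or a distant region. A band at enzyme-plus-tag mass, unique to the modified strain, confirms expression. Until her serum demonstrably detects that fusion, its blank lane is uninformative.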